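Divide a magnetic fluid's heat output by its iron content, and you may dismiss good nanoparticles as poor heaters. Warm citric acid, used to stabilize them, can etch away iron that still registers in the assay but barely heats. Any measurement that accepts several contributors exaggerates the one given sole credit.

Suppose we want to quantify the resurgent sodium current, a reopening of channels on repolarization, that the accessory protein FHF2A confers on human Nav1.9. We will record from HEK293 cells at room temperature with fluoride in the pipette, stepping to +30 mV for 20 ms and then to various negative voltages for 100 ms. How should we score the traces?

An electrode is as undiscriminating as an iron assay, so other currents can be credited to resurgence. Here the extra contributor grows over tens of milliseconds, persists, and needs no FHF. It is probably window current, which flows at voltages where channels can open without all being inactivated. Taking each trace's maximum could therefore report resurgence where there is none.

Nav1.9's resurgent current is fast, peaking about 2 ms after repolarization. Overlay normalized traces from cells with and without FHF2A, and fix an interval that starts once the controls' initial tail current has faded, at 4 ms or sooner, and ends before the slow rise. Express its largest leak-subtracted current as a percentage of the peak transient current near −30 mV. Report the late current separately, and don't subtract it, since most of it develops after the early peak.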